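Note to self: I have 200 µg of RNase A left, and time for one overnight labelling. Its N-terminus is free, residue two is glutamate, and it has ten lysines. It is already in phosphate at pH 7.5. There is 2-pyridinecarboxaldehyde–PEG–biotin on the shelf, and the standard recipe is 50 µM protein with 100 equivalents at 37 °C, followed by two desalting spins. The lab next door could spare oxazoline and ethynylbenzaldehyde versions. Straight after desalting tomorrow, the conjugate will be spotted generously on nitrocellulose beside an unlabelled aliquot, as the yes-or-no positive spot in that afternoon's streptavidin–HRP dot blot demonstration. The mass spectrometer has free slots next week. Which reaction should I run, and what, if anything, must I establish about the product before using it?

At about 13.7 kDa, my 200 µg of RNase A is roughly 15 nmol, which makes about 290 µl at 50 µM. A hundred equivalents is then 5 mM reagent. All the product has to do is bind streptavidin visibly on a membrane tomorrow afternoon.

The pyridinecarboxaldehyde needs a free N-terminal amine and a following backbone amide that can close the ring. Proline at position two would prevent that, but glutamate is fine. The ten lysines can form transient imines but cannot cyclise in the same way, and stray biotin would count towards a positive spot anyway. Phosphate at pH 7.5 contributes no competing amine.

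With a tenth of the reagent, or just an hour in the cold, conversion might be poor. Much more reagent would bring diminishing returns and more free biotin to remove. Overnight at 37 °C should be comfortably productive for such a sturdy protein. Detection also saturates long before labelling is complete: a microgram is about 70 pmol, so even 5% conversion puts several picomoles of biotin in the spot, ample for HRP.

The adduct can slowly reverse once excess reagent is gone. That would matter over days of warm incubation, but I am spotting immediately and developing within hours, with plenty of signal to spare. Any extra durability from the oxazoline or ethynylbenzaldehyde reagents would buy me little, while committing my only protein to unfamiliar conditions.

Leftover reagent is also unlikely to spoil things. Two spins should remove most of it, and a small PEG–biotin should largely wash off nitrocellulose. The unlabelled spot will reveal whether this basic protein attracts streptavidin–HRP by itself. A mass spectrum would report the extent of modification, which the demonstration makes no claim about, and would arrive too late.

I will run the standard reaction with the reagent on the shelf, setting aside the unlabelled aliquot first and making sure the desalting columns have a cutoff of about 7 kDa or lower. Nothing needs establishing about the product beforehand, because the blot itself tests the only property required. I am very confident of getting a clear positive spot.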